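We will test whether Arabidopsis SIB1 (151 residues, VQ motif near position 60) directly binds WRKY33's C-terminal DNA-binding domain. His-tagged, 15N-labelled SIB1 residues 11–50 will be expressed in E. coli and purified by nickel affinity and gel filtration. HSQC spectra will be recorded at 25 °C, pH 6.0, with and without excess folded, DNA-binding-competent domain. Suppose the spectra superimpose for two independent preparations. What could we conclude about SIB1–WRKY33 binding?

An HSQC spectrum gives roughly one peak for each backbone amide in the labelled protein. When an unlabelled partner binds, peaks from residues at or near the interface shift, broaden or disappear. The method is sensitive even to weak binding, but it reports only on the residues present in the labelled construct.

Our construct spans residues 11–50, whereas the VQ motif lies near position 60. That motif and its flanking residues are the principal means by which VQ proteins engage WRKY domains, so we will have left out the most likely binding site. Superimposable spectra are therefore what we would expect whether or not full-length SIB1 binds WRKY33. Two independent preparations would show that the result is reproducible, and DNA-binding competence would show that the WRKY domain is folded, but neither compensates for the missing sequence.

We could conclude only that isolated residues 11–50 do not detectably bind this domain at the concentrations tested, at 25 °C and pH 6.0. We could not conclude that SIB1 fails to bind WRKY33. Nor could we exclude a supporting role for residues 11–50, since weak secondary contacts may form only once the VQ motif has anchored the protein.

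To answer the original question, we will use labelled full-length SIB1 or a soluble fragment that includes the motif with generous flanks, such as residues 11–100. We will titrate in the WRKY domain in matched buffer and run a VQ-motif mutant alongside it. Concentration-dependent shifts or peak losses around the motif, weakened or abolished in the mutant, would support direct, motif-dependent binding, and calorimetry could then provide an independent affinity. Only unchanged spectra from a well-behaved construct containing the motif would count as meaningful evidence against the interaction under these conditions.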